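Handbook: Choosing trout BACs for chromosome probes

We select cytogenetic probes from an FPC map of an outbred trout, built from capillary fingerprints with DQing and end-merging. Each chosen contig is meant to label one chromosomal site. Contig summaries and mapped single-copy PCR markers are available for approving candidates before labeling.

1. Rank candidates by questionable (Q) clones divided by all clones. Roughly 20% or more warns of chimerism, because strong false joins from the initial build survive the DQer and escape merge reviews.
2. Test markers along high-ranking contigs, even those that withstand stricter rebuilding, since chimeras often do.
3. Split where at least two clones anchor to each of two chromosomes. Q fraction alone proves nothing.
4. Compare confirmation rates with random low-Q contigs, because the threshold is weakly established and other labs' experience is mixed.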